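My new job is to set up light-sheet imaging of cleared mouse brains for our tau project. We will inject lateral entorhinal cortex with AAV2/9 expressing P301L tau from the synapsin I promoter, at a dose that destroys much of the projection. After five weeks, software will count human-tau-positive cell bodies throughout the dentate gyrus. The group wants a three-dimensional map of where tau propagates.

The standard move is to use eGFP-only brains as the negative reference, but their axons are intact, so they cannot show what happens when terminals die. In this pathway, tau-driven degeneration puts co-injected eGFP into scattered granule cells. Imaging the whole volume will only count such cells more completely.

I therefore need brains given both vectors, 2 billion particles each, alongside brains given 3 billion of eGFP vector alone. I will confirm that both labels survive clearing, segment granule cell bodies in each channel, and quantify entorhinal survival and terminal loss.

My best guess at the cause is escaped vector, though leaked protein could do it, and fluorescence cannot separate them. I will reserve tissue for in situ hybridization. Transgene RNA in labeled granule cells would point to vector transfer. Its absence would favor uptake, provided I can detect weakly transduced neurons.

If the eGFP channel shows granule cells too, I will call the output a map of tau-containing neurons and make no claim of tau-specific propagation.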